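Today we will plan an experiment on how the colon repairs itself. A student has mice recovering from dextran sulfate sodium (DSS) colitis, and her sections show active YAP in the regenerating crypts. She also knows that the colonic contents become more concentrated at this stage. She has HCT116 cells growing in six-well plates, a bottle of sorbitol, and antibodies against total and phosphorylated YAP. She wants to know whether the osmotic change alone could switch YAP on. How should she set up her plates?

Her most important choice is the dose, because it can decide the direction of the answer. The customary 0.2 to 0.5 M sorbitol activates LATS and raises inhibitory YAP phosphorylation. At about 0.1 M, phosphorylation falls and target genes come on. With a borrowed protocol, she could conclude that the repairing colon's environment inhibits YAP.

So first, she takes the dose from the tissue. Injured minus uninjured osmolality, in mOsm/kg, roughly equals the sorbitol to add, in mM. Early in regeneration after DSS, that difference is around 100, which gives 0.1 M.

Second, she makes 1 M sorbitol in medium and adds 222 µL to a well holding 2 mL. Controls get 222 µL of plain medium. She lyses at 20 minutes. If the effect is faint, she must resist doubling the dose, since that may reverse it.

Third, she blots for phospho-S127 and phospho-S381, expecting both to drop relative to total YAP. She confirms activation by looking for more CTGF and CYR61 transcripts.

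Fourth, she finds the reversal in her own cells by comparing 0, 0.05, 0.1, 0.2 and 0.4 M at one density and one time. The top dose should raise phosphorylation. She varies time separately. Please don't skip this step. Evidence for the mild response is thin, results from other labs are mixed, and the crossover, probably between 0.1 and 0.2 M, has not been mapped. Primary cells, other solutes and longer exposures each need a fresh check.

Fifth, she tests the mechanism. Mild stress works through OXSR1, a kinase downstream of the osmosensor WNK that restrains the Hippo kinases through RhoB and F-actin. Knocking out OXSR1 should abolish both the drop and the gene induction. Knocking down NLK, which drives transient nuclear entry at high doses, should leave the drop intact.

Even if all this works, remember that the link between luminal osmolality and YAP activation in the animal remains a correlation.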